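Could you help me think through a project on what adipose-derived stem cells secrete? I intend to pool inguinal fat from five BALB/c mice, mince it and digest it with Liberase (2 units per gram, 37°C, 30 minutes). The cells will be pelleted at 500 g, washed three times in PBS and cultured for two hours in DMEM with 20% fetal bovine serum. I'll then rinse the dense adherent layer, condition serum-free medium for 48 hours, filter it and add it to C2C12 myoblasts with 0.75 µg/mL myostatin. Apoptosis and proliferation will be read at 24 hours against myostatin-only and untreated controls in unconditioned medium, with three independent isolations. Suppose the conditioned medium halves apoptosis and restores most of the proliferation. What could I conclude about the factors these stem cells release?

Follow the cells first. Digestion and spinning remove floating adipocytes, but your pellet is the whole stromal vascular fraction. PBS washes don't separate its cell types, and two hours on plastic retains macrophages and monocytes very efficiently, along with stromal progenitors, fibroblasts and some endothelial cells. With no expansion or sorting, your dense layer will be a mixture, probably with a substantial macrophage share.

That matters because macrophages release factors, including IGF-1, that promote myoblast survival and proliferation. Even a minority could supply much of the activity over 48 hours. Filtering removes the cells but leaves everyone's secretions together, and three isolations would reproduce the same mixture.

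Serum left from the 20% attachment medium could also protect myoblasts. Thorough rinsing should make that a smaller concern, and medium from a serum-treated, identically rinsed cell-free dish would check it.

You could conclude that medium conditioned by freshly adherent stromal vascular cells improves myoblast survival and proliferation in the presence of myostatin. You couldn't yet credit stem cells. For that, deplete CD45-positive and CD31-positive cells, or expand for a few passages and confirm the phenotype by flow cytometry, then compare that medium with medium from the CD45-positive fraction at matched cell numbers.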